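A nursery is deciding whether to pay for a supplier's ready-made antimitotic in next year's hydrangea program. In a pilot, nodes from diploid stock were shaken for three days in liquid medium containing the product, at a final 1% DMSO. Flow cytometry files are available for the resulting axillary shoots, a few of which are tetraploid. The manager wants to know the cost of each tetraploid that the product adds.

Most people would divide the product's cost by the number of tetraploids. That assumes none would have appeared without it.

Consider what each node experiences. Shaking in liquid with solvent yields a tetraploid with some probability b, which can be several percent even for axillary buds of diploid stock. The evidence for this is thin, so b must be measured in this hydrangea. The drug changes that probability by d. The pilot therefore estimates p = b + d, and cannot separate the terms.

To obtain b, repeat the treatment alongside equally many drug-free nodes, matching genotype, DMSO, shaking, duration and subculturing. Use at least 60 per group, and measure ploidy in one shoot from every survivor of both.

With T treated tetraploids, C control tetraploids and N starting nodes per group, d = (T − C)/N. It follows that:

Cost per added tetraploid = product cost per node / d.

If b is half of p, the true cost is double the naive figure. If the confidence interval for d includes zero, the cost has no upper bound, because the product may add nothing.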